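A bioinformatician would naturally assume that identical training files make a fair contest between gene finders. But the customary long stretch of DNA around each training gene can cost the program SNAP considerable accuracy on exons, while leaving its competitor GlimmerHMM about level.

A biochemist might equally trust the standard buffer for the repair enzyme APE1. In it, ordinary missing-base sites are cut and peptide-bearing ones look resistant. Lower the magnesium and pH, and those are slowly cut too.

We can explain neither, but each verdict depends on a setting that nobody questioned.

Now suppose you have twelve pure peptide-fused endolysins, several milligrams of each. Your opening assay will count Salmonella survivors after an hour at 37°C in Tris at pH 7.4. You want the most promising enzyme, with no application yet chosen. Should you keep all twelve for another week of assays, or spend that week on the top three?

Notice that the shortlist would rest on one environment, and whoever is least at home in an environment gets underrated. Your fusions are the competing programs, and Tris is their shared training file. Your best enzyme could finish last.

Indeed, a fusion can kill nothing detectable in salt-free Tris at pH 7.4, yet work in HEPES at that pH or in Tris at 8.0. Nobody knows why. So keep all twelve. Run both buffers at both pH values, each with its own control, plate at 0, 1, 3, 6 and 12 hours, and then rank them.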